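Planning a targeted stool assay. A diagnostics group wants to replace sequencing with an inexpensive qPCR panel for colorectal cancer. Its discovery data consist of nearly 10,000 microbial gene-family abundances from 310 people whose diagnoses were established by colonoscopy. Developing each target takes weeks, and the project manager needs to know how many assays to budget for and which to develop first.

The budget depends on a reproducible candidate list, whose length can reflect the analysis as much as the disease. When candidates must recur in every data split, SHAP rankings may yield none where averaged Gini rankings yield a workable set. Choosing between them by accuracy could therefore cancel a viable project. The evidence across laboratories is inconsistent, so analysts should compare selection frequencies using shared splits.

To build the list, generate ten train/test splits and fit 20 random forests to each training portion, varying seeds and validation samples. Average their normalized Gini scores. Retain families preceding the knee, where the descending curve lies farthest beneath its endpoint chord. Iterate on these up to five times.

The round with the highest median AUC is only a provisional choice. Where patients separate readily, repeated trimming sheds informative targets at no cost in AUC, so a very short list calls for examining earlier rounds.

Budget first for unanimous families, with those selected at least eight times as reserves. Commit funds only after checking test AUC against the all-feature model and confirming the candidates in an independent cohort.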